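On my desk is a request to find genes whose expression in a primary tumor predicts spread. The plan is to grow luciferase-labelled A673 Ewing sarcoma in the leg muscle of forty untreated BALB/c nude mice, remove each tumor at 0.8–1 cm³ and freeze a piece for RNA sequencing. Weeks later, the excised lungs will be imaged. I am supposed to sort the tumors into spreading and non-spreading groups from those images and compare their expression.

The host is the BALB/c nude, and that puts my group labels at risk. In these mice, A673 grown in muscle leaves microscopic lung metastases in about half of untreated animals, and imaging misses them. It is in athymic nudes that the lesions are larger and the excised lungs glow. The host probably limits their size, though follow-up time could also account for the contrast.

If I sort by light, my non-spreading group will include tumors that spread, and I might have hardly any spreading group at all. Deeper sequencing won't repair that. The labels need to come from tissue sections, so this is my order of work.

First, I'll confirm that the cells are luminescent before they go into mice.

Second, I'll have every lung fixed straight after imaging, whatever it looks like, under the same identifier as its frozen tumor. I'll keep the interval from surgery to collection constant.

Third, I'll have the first ten or so sets of lungs sectioned and stained with hematoxylin and eosin before we start the remaining mice. Other labs' results are mixed, and I want to see how the readouts compare in our hands.

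Fourth, I'll act on that comparison. Tumor in dark lungs settles the matter in favor of sections. I'd also stain those lesions for luciferase, and relabel the cells before trying imaging again if it is gone. If the readouts match and several lungs are positive, imaging can stay, with spot checks of dark lungs. If a glowing lung has clean slides, or all slides are clean, I'll request more cuts. If both readouts stay negative throughout, we need to rethink the model.

Fifth, I'll name the negative group "no metastasis found," because I don't have a miss rate for sections either.

The tumor samples will stay in the freezer until the lung slides have been read.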